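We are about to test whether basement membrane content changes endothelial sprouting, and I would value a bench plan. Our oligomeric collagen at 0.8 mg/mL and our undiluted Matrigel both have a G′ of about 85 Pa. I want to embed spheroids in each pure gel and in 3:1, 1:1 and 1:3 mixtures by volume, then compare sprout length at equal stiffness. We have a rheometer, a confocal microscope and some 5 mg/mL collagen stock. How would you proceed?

Most people would mix the matched solutions and assume 85 Pa throughout, or slightly more because Matrigel fills the collagen's pores. However, mixing dilutes both networks, and collagen becomes roughly four to eight times softer when its concentration is halved. Matrigel may also interrupt fibril connections. Expect stiffness to hold at 25% Matrigel and to fall below both pure gels at 50% and 75%. This expectation rests on thin evidence that does not separate dilution from interference, so check it with your materials.

1. Write down the final collagen concentrations. Your three mixtures contain 0.6, 0.4 and 0.2 mg/mL.

2. Estimate what dilution alone would do. Dilute each ingredient serially in buffer and fit log G′ against log concentration, giving slopes a for collagen and b for Matrigel. Calculate G′(f) = 85(1−f)^a + 85f^b, where f is the Matrigel fraction. Until you have slopes, exponents of two give about 53, 43 and 53 Pa. This guide is unvalidated and may predict a drop at 25% that never appears.

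3. Measure all five gels at least in triplicate, using one Matrigel lot. This step matters most. Polymerise each on the rheometer at 37 °C for 30 minutes, then record G′ at 1 Hz and 1% strain. Exceeding the estimate points to reinforcement, while falling short points to interference.

4. Assess fibril length and branching by confocal reflection. Include collagen diluted with buffer to 0.6, 0.4 and 0.2 mg/mL, so you can see what Matrigel changes beyond dilution. Pure Matrigel will show no fibrils.

5. Claim equal stiffness only where you measured it. In softened blends, altered sprouting could reflect ligands, stiffness or connectivity. To remove collagen dilution, use 160 µL of your 5 mg/mL stock per millilitre, making up the rest with neutralising reagents, Matrigel and buffer. Measure this new series before embedding spheroids, because Matrigel could now stiffen it.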